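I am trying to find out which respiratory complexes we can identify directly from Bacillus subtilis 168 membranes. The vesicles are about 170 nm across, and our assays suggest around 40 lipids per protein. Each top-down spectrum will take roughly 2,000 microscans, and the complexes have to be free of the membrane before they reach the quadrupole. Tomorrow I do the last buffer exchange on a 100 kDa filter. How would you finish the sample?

Include 5% (v/v) plain glycerol in the final sample, alongside 500 mM ammonium acetate and roughly 300 μg/mL protein. Supercharger strength should follow lipid load. Agents such as glycerol carbonate suit synthetic liposomes, which can have twenty times your lipid per protein. Your crowded vesicles should need only glycerol's gentle charge boost for ejection, and its stabilizing effect helps them keep spraying through 2,000 microscans.

This reasoning is plausible but unproven. Hold the settings fixed and collision energy minimal, then compare spray lifetime and the number of resolved complexes with and without glycerol.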